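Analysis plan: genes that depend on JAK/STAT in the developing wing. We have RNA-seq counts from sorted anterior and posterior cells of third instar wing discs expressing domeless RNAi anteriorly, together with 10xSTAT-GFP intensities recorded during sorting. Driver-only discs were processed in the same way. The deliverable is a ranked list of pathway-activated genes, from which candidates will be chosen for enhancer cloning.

These counts arise from compartments that share a secreted ligand. JAK/STAT normally restrains unpaired expression, so receptor-depleted anterior cells release excess Unpaired, driving posterior signalling above normal, sometimes enough to change fate. An anterior-versus-posterior ranking would therefore inflate target effects and admit genes reflecting ectopic wing identity.

We will calculate log2(knockdown/driver-only) separately within each compartment, rank candidates by their anterior decrease, and report posterior changes as neighbour responses. Validation will use anterior expression of truncated, dominant-negative Domeless, which captures Unpaired and inhibits signalling without comparably stimulating adjacent cells.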